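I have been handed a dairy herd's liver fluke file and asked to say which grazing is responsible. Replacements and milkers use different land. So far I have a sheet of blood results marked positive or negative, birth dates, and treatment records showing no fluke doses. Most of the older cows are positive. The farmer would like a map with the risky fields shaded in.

Can I shade the milkers' fields? Only if I know these cows were infected there, and they were all heifers somewhere else. With no treatment, I cannot assume their antibodies faded in six months. Most flukes die within two years, but the remainder can apparently keep a large share of cows positive well beyond that. Even a positive majority leaves the location open.

I need each cohort's movements, including where dry cows went. I also need the actual ELISA values before turnout for second-season heifers, first calvers and the oldest cows, plus coproantigen or egg counts on the adults. If antibodies are middling and slope downward with age, and eggs are rare, I will lean towards old infection. If they stay high, with strong antigen and several cows shedding, I will lean towards fresh infection.

That reading has thin support, so I want a direct check. I will retest initially negative milkers at housing and examine their faeces in late winter. If they convert with no other exposure, I can shade their fields.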